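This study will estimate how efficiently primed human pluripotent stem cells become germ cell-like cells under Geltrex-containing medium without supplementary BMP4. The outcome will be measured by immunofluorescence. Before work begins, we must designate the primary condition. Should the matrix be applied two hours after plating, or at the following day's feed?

The primary condition will be the complete two-hour schedule, with 4% Geltrex added while ROCK inhibitor remains present. This produces germ cell-like cells by day 3, whereas next-day cultures typically lack them on day 5, being largely epiblast-like or amniotic. Timing itself is a likely but unproven cause, as scoring day and inhibitor overlap also differ. Comparator wells from the same suspension will therefore be overlaid at 24 hours. On days 3 and 5, we will divide TFAP2C/NANOG/SOX17 triple-positive cells by total cells in each arm. Given a clear early advantage on both days, we will adopt that schedule.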